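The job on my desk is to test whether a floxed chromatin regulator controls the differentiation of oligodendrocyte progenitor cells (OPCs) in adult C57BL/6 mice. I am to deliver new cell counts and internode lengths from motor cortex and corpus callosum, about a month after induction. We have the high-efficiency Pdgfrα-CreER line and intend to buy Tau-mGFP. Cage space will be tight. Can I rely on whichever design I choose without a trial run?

I can choose the design now, but the new cross needs a pilot. Our driver is reported to be OPC-specific with Rosa26-YFP. With Tau-mGFP, it gives GFP throughout both my regions at 7 and 30 days, leaving nothing countable. The cause is unknown, and limited evidence says one tamoxifen dose is no better than four.

The separate, less efficient Pdgfrα-CreERT2 line gives countable cells and resolvable internodes. That is solid enough to order on. I'll check that it is the 2008 transgenic, since ours, the 2010 BAC line, is named so similarly.

What I can't assume is how our animals will behave, because the problem is known from a single colony. Before breeding cohorts, I'll stain for GFP and PDGFRα at day 7 and my endpoint, alongside vehicle-treated littermates of the same genotype. I need individually visible lineage cells and nearly blank controls. Widespread GFP with vehicle would mean that less tamoxifen cannot help.

I can count on deletion being incomplete, but the exact fraction needs measuring. With 300 mg/kg by gavage daily for four days, the rough expectation is half of OPCs, versus about 90% with our driver. That comes from one gene, so I'll measure mine independently of GFP.

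For tracing, I'll classify green cells by PDGFRα and morphology, and compare fates only after checking that labeled OPC fractions match between genotypes.

Partial deletion could give me a false negative, so I also need efficient-driver mice without Tau-mGFP. Here there is a workable method I can adopt: EdU at 0.2 mg/mL in drinking water for 24 days, starting 7 days after the first tamoxifen dose. I'll verify that nearly all OPCs are labeled, then compare EdU-positive, CC1-positive densities. My internode conclusions will still rest on partial deletion.

I'll order the 2008 line and give the pilot the first free cages.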